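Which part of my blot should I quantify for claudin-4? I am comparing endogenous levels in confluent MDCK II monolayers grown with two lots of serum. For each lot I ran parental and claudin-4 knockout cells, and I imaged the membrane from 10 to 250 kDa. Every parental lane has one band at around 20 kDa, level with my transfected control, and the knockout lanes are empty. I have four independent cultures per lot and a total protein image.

Most people would draw a box around the band that lines up with the transfected control, and for your blot that is correct.

The habit causes trouble when the native band has never been identified in the cells being studied. Some claudins stay assembled in SDS and travel far above the monomer. Claudin-23, for instance, can sit near 130 kDa in colonic cells while its transfected control sits at 32 kDa. Looking only beside the control would miss it.

You have already viewed the full lanes under both conditions, and the only band is monomer-sized and absent from the knockout. There is no high species to account for, so ordinary densitometry will do.

Pick an exposure within the linear range and place equal boxes around the 20 kDa bands. Subtract the nearby background, then divide each value by the total protein signal for that lane. Compare the serum lots with each independent culture counted as one replicate, and state the band's mass and your sample preparation when you write it up.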